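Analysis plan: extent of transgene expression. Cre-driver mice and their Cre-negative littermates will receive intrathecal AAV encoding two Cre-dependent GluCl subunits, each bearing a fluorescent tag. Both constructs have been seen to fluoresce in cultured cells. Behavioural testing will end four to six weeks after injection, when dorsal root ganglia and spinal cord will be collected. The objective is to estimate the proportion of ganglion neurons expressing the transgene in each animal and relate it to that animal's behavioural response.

Primary readout. Neurons will be classified by tag mRNA, detected with amplified in situ hybridisation. Fluorescence in culture does not guarantee enough protein in injected animals, where even immunostained cells can be indistinguishable from background. Antibody counts would risk being threshold-sensitive and too low, weakening the behavioural correlation.

Processing. An RNAscope kit, an eGFP probe and both control probes will be in hand before culling. We will confirm that the probe matches the tags as encoded. Fixed cryosections will be prepared RNase-free, pretreated with hydrogen peroxide and protease, and hybridised at 40°C for two hours. Matched sections will receive the negative-control probe under identical conditions, and the positive-control probe will establish RNA quality. Amplification will be followed by tyramide fluorophore development and neuronal costaining.

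Classification. All images will share one set of acquisition settings. Probe intensity will be recorded within each neuronal outline, for at least 300 neurons per animal. Two formulas will apply:

Cutoff = mean neuronal intensity in negative-probe sections + 2 × its standard deviation.

Expressing fraction = neurons above the cutoff ÷ all neurons scored.

Specificity. The injected Cre-negative group will undergo the entire procedure, and its positive fraction will be reported as leak. Uninjected tissue cannot substitute, as it contains no vector. Targeting will be assessed from soma size or overlap with a Cre reporter, and cord sections will be hybridised to detect spread.

Interpretation. Each mouse will contribute one fraction to the behavioural analysis. It will represent neurons with transcript for either subunit, because the probe recognises both tags. We will not infer that these cells all assemble functional channels.

Alternative readout. Evidence for an antibody undercount is thin, and its magnitude is unknown. Immunostaining will be accepted only if a pilot in injected tissue yields clearly separable positives and agrees with hybridisation on neighbouring sections.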